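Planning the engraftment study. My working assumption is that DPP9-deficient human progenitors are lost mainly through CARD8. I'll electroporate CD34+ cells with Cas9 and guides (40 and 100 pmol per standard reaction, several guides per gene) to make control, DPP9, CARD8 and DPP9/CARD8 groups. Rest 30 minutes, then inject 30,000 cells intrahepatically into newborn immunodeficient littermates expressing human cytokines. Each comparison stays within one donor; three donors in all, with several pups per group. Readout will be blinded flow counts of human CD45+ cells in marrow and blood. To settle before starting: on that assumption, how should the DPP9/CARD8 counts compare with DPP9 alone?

If I follow one double-targeted cell, it receives a pulse, rests briefly and enters the liver with its existing DPP9 and CARD8 proteins intact. Cutting proceeds over hours, and both proteins decline over days. Could leftover CARD8 kill it as DPP9 disappears? Some cells might die in that window, but CARD8 would have to outlast DPP9 substantially, while division dilutes both and DPP8 provides some restraint.

The cell also repairs more breaks, which may trigger p53-dependent arrest, and sharing Cas9 between guides could reduce editing. Could that hide rescue? It would have to eliminate most of the rescued cells, whereas two-gene editing usually carries a modest cost. Could it fake rescue? Many cells would have to escape DPP9 disruption, which is unlikely with several guides per gene. Sequencing both loci in input and recovered cells would show this.

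Once it lacks both proteins, my cell has lost its main death trigger and should engraft and expand. On this assumption, I expect DPP9/CARD8 counts to be clearly higher than DPP9-only counts in marrow and blood, approaching the CARD8-only and control groups. A modest shortfall would still fit, given residual CARD8, extra cutting or a minor second pathway.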